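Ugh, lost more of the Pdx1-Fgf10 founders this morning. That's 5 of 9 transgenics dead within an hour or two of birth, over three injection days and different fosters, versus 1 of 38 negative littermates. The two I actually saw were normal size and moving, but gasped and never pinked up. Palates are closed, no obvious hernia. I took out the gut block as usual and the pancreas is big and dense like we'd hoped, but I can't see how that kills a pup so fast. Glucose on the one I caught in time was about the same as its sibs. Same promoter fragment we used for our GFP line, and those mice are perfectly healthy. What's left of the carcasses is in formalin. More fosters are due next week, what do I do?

Look at the lungs, which should still be in those carcasses. This sounds like respiratory failure, and lung is an expected expression site for Pdx1-Fgf10. Early lung buds express Pdx1 weakly and briefly, and FGF10 probably maintains and expands those cells. GFP wouldn't, so that line could be healthy and lung-negative.

1. Most likely, locally made FGF10 has left the lungs overgrown, cystic and immature. Compare H&E sections of every lobe with negative newborns, as sometimes only one is affected, then stain for pro-SPC and SOX9. Look for abnormal epithelium, since any unaerated lung looks dense. Persistent PDX1 in FGF10-positive cells would support the maintenance explanation.
2. Foregut expression could have malformed the airway. Check the larynx, trachea and oesophagus for narrowing or a fistula before separating anything.
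3. Less likely, abdominal bulk or a small diaphragm defect restricted breathing. Inspect whatever diaphragm remains, and expect small but normally patterned lungs.

For next week's fosters, I'd collect by caesarean at E18.5, so check their transfer dates today. Each transgenic then gives you a well-preserved pancreas from an independent insertion. Take tail for genotyping and look for enlarged lung lobes with widely spaced terminal branches. Freeze a piece of every lobe separately for transgene RT-qPCR with a no-RT control. Fix the rest of the chest for Fgf10 in situ hybridisation at several levels, since expression is patchy. Use negative littermates as controls, because normal-looking transgenic lobes may have been exposed earlier.

Keep and breed the four survivors, but they may be mosaic or low expressers, and their offspring could still die. If you need a strongly expressing line, use Pdx1-tTA with tetO-Fgf10, which lets you hold expression off with doxycycline. Check those lungs too.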